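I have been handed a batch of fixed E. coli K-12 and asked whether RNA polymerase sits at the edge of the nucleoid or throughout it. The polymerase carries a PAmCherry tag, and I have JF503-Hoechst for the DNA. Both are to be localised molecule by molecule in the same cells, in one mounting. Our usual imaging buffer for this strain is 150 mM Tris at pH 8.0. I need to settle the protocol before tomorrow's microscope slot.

My first thought is whether the buffer will cost me photons. Rhodamine–Hoechst probes blink by binding and leaving, so they need no switching buffer. Even so, in fixed E. coli they are brighter in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0 than in PBS, with similar binding times. If I were imaging only DNA in PBS, I would change over.

But this polymerase carries PAmCherry, and reducing buffers can impair photoactivatable proteins. I would be risking the channel that my question depends on. Thiol-free 150 mM Tris is the right buffer for combining PAINT with PALM, and JF503-Hoechst works in it. I will go ahead as usual.

1. I will permeabilise the cells in 0.5% Triton X-100 for 45–60 minutes, wash them and mount them in our usual Tris.
2. I will add JF503-Hoechst at 400 pM and work towards 800 pM, stopping before spots overlap. The best concentration depends on how this batch was grown, fixed and permeabilised.
3. I will record PAmCherry first with our normal PALM settings, so that the long DNA acquisition cannot bleach it beforehand.
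4. I will then take 10,000–15,000 DNA frames in HILO at 1–5 kW/cm². Exposures of 20–30 ms will suit binding events of about 20–50 ms.
5. I will confirm that the DNA localisation rate stays steady, and note photons per frame and nearest-neighbour (NeNA) precision from the unmerged data.
6. I will merge consecutive localisations, correct drift, register the channels and measure where the polymerase lies relative to the nucleoid boundary.

There is no buffer comparison to add to tomorrow's session. I only need to check that we have enough of the usual Tris.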